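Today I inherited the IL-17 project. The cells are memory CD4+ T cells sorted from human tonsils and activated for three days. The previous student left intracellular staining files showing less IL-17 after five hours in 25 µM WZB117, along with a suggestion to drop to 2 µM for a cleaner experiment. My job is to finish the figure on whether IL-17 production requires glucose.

Going lower sounds safe, but it could leave much of glycolysis running while still hindering respiration. For activated human CD4+ cells, WZB117's respiratory effect can begin at 1 µM, with full glycolytic blockade only around 100 µM. Those figures come from brief serum-free conditions and are not found everywhere, so my tonsil cells need testing.

First, I need respiration measured where glucose transport is irrelevant. I'll use glutamine medium without glucose and read oxygen consumption before and 25 minutes after vehicle or 1, 5, 12.5, 25, 50 and 100 µM drug. Each well's after/before ratio, divided by vehicle's, tells me what respiration remains.

Second, I need glycolysis from those same wells. I'll inject glucose to 1 g/L and calculate inhibition as one minus the treated acidification jump over the control jump. Adding 2-deoxyglucose to 4.5 g/L should erase that jump.

Third, I need a rule. Glycolysis must fall steeply while respiration and viability match vehicle across donors, including in our five-hour culture. I expect nothing to pass, so I'm ordering galactose for a substitution experiment.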